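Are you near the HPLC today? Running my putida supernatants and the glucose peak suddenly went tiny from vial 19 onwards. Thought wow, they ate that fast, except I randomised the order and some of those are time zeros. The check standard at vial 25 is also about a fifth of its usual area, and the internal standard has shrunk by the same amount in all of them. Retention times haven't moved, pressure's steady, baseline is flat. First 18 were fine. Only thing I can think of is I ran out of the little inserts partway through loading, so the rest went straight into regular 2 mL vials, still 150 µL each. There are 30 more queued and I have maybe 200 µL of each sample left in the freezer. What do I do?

It's almost certainly the missing inserts. In a regular 2 mL vial, 150 µL is only a couple of millimetres deep, so the needle is barely reaching the liquid and drawing mostly air. That's why glucose and the internal standard shrank together.

Pause the queue now, letting the current run finish, and check that the inserts ran out at vial 19. Leave the freezer stocks alone, since nearly all your sample should still be in the vials.

Borrow inserts or tapered microvials, transfer the samples with fresh tips, and flick out any bubbles at the bottom. If you can't find any, dilute 100 µL with 400 µL of mobile phase in regular vials and treat the standards the same way, provided your lowest glucose will still be measurable. Otherwise, cap and freeze them until inserts arrive. I wouldn't lower the needle, as it can hit the glass.

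Purge the injector, then run the check standard in the same vial type and volume as the samples. If its area is back to what you expect, rerun everything from 19 onwards, since I wouldn't trust the internal standard to correct injections that poor. If it's still low, try 1 mL of standard. A small peak from that points to air in the syringe, a partly blocked needle or an injector leak.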